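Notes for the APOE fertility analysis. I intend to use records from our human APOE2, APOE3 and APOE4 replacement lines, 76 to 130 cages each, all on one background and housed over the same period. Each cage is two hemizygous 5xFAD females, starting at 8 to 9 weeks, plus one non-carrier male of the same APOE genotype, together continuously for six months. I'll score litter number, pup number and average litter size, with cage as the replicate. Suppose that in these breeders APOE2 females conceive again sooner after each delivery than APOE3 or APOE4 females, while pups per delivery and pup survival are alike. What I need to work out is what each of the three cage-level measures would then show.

Each cage has two females and a fixed six months of continuous access to a male. Litter number therefore depends mainly on the interval between deliveries, which is about 19 to 21 days of gestation plus the time taken to conceive and implant again. Females that conceive sooner fit more deliveries into the window.

As a rough illustration, with a first delivery around day 25, a 30-day interval gives about six litters per female by day 180, while a 36-day interval gives about five. That is twelve against ten per cage. At six pups per delivery, the totals would be 72 and 60 pups, yet dividing pups by litters returns six in both cases. Similar survival means the pattern holds whether pups are counted at birth or at weaning.

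Could the 5xFAD transgenes create the difference? Females in all three lines are hemizygous, on the same background and bred over the same ages, so any general reproductive cost is shared and cannot by itself favour APOE2. An effect that depended on APOE isoform would still be a real APOE difference in these breeders, and the shorter interval would feed into the three measures in the same way. I will simply describe the results as applying to 5xFAD breeding cages.

Because pup number is litter number multiplied by average litter size, the two totals will reflect one underlying effect. How clearly they separate statistically will depend on the size of the interval difference, though 76 to 130 cages per line should give fairly precise means.

APOE2 cages should therefore show more litters and more total pups than APOE3 or APOE4 cages, by about the same percentage, while average litter size should be similar in all three lines.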